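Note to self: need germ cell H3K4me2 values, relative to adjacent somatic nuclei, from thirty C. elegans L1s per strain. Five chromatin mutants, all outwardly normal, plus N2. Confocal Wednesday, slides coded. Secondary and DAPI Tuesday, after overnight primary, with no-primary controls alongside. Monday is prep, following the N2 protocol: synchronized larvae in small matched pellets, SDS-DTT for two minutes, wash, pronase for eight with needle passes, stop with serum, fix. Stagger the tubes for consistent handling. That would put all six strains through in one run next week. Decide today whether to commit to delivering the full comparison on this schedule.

Everything on Wednesday depends on what comes out of Monday's tubes. You need recognizable germ cells, with somatic neighbours still beside them, in thirty larvae from each strain. Coded slides deal with scoring bias, no-primary controls reveal secondary background, and the somatic reference absorbs much of the variation in staining. None of those helps if the material is unscorable.

SDS-DTT weakens the cuticle, and pronase with needle passes then breaks the animals open, all before fixation. That leaves a narrow window. Too little treatment keeps antibody out, while too much scatters the cells and loses the adjacency your ratio requires. Taking the protocol as working in N2, you know where that window lies for one strain. Matched pellets and staggered tubes will give the other five the same exposure, but they cannot ensure the same response.

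Could you assume it because the mutants look normal? That argues against gross cuticle defects, but chromatin regulators affect many genes, and a cuticle can support normal shape and movement while differing in its resistance to detergent and protease. I would not predict that any particular mutant will fail. Still, there are five chances, the timings are short, and one failure leaves the comparison incomplete. Partial failure could also leave you scoring only the unusually tough larvae. You might not recognize either problem until Wednesday, and growing and synchronizing replacements would take several more days.

A small trial is cheap by comparison. Before the main run, take a little of each strain through the prep alongside N2, fix, and look with DAPI for opened larvae that retain the two germ cells and their neighbours. If all six give ample usable material, go ahead with the single run. If any is overdigested or stays closed, adjust its pronase time and move the delivery date to allow for that.

Don't commit to the full comparison today. Keep the confocal booking, call the schedule provisional, and promise a date once you have seen those trial slides.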